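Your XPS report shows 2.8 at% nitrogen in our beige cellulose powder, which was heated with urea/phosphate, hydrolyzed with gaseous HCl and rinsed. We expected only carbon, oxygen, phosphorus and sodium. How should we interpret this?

The nitrogen most likely comes from the urea, mainly as carbamate groups bound to the cellulose. These are a normal side product of the bake and survive rinsing. At face value, 2.8 at% is roughly one nitrogen per three glucose units, but XPS sees only the outer 10 nm or so, and the bulk content may be lower.

Two removable forms could also contribute:

- Ammonium from urea breakdown can remain as a phosphate counterion or as ammonium chloride. It appears near 401.5 to 402 eV, and a chlorine signal near 198 eV would suggest leftover salt.
- Residual urea can survive a brief rinse. It appears near 400 eV, overlapping carbamate, so XPS alone won't reliably separate them.

The beige colour suggests slight browning during heating, which probably accounts for little of the nitrogen.

To settle it, stir a portion in dilute NaOH at pH 10 to 11 for an hour at room temperature, wash or dialyse to constant conductivity, and submit it with the original for CHN analysis or repeat XPS. Nitrogen that remains is bound, and an infrared band near 1710 cm⁻¹ would support carbamate.

For most uses, you can simply report it. If you need less, reduce the urea, checking that the phosphorus content stays adequate. Keep baking until the mass levels off, though, because unwashed, undercured material blackens irreversibly in HCl gas.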